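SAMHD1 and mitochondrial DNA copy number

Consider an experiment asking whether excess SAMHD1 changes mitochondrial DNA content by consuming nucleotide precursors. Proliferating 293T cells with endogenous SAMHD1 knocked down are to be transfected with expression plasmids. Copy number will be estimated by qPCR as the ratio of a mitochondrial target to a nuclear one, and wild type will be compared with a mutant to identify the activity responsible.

The customary approach is to pick a mutant reported to be inactive as a purified protein, such as D137A, but this one does not stay silent in cells. Overexpressed in cycling 293T knockdown cells, it brings dNTPs partway down from the empty-vector level toward the wild-type level. A copy-number change shared by D137A and wild type could then be misread as unrelated to precursor supply.

The appropriate hydrolase-dead control is the catalytic-site mutant D207N, which does not lower the pool. Findings with D137A vary among laboratories, so establish its behavior locally. Transfect empty vector, wild type, D137A and D207N on three separate occasions. At 48 hours, divide each sample for dATP measurement, a SAMHD1 blot and qPCR.

Proceed only if wild type reduces dATP and D207N resembles empty vector. A fall with D137A makes it a depleting variant. If there is no fall despite expression comparable to wild type, stop expecting one under your conditions. In both cases, base the conclusion about mitochondrial DNA on the comparison of wild type with D207N.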